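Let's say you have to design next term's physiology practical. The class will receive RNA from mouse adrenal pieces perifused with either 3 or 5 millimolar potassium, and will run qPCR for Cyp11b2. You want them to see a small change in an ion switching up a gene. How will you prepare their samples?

Use female mice. Their fragments roughly double this transcript after ninety minutes at five millimolar. Grab spare males, and there's no detectable rise for anyone to find. Stimulate one adrenal, keep that animal's other adrenal at three, and have students compare the two using 2^(−ΔΔCt).

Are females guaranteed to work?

No. The response is established in young C57BL/6 females, but other strains and ages are uncertain, and a poor preparation can hide a one-cycle shift. So rehearse with your own mice, troubleshoot if they're flat, and hand out samples only after you've confirmed induction.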